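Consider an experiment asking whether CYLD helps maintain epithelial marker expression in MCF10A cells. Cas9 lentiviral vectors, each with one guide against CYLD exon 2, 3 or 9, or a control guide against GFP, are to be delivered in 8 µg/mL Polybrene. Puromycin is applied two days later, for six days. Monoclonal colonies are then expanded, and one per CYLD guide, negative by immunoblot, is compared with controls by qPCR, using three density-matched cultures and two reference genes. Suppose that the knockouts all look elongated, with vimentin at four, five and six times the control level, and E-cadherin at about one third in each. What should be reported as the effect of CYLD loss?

Each knockout descends from a single cell, which deserves attention because MCF10A clones vary in how epithelial they are, and any Cas9 guide may cut at unintended sites. With only one clone from one guide, either could explain an elongated, vimentin-rich line.

Here, however, there are three independent clones made with guides against three different exons. Different guide sequences have essentially unrelated off-target sites, so each would have to hit something else that happened to produce the same phenotype. Clonal variation would likewise require all three picks to be unusual in the same direction and to a similar degree, although they were chosen for lacking CYLD protein. That is much less likely than an effect of the one change they are known to share. The GFP-guide controls also experienced lentivirus, Polybrene, Cas9 and puromycin, and density matching deals with the tendency of sparse MCF10A cultures to look mesenchymal. The changes themselves, roughly two to two and a half cycles for vimentin and one and a half for E-cadherin, are well beyond ordinary qPCR scatter with two reference genes.

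The report should state that CYLD loss caused an elongated morphology, raised vimentin mRNA about fivefold (range four to six) and reduced E-cadherin mRNA to about one third of control, consistently across three independent knockouts. CYLD therefore helps maintain epithelial marker expression in MCF10A cells, and losing it shifts them towards a mesenchymal state.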